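Conditions chosen to transform one group may transform another, yielding a relative that is mistaken for the desired product. For example, chemists who remove a protecting group with hydrochloric acid can also exchange bromine for chlorine on a very electron-rich ring. Acid probably releases the bromine first. Since proton NMR can overlook the change, they need a measurement that distinguishes the two compounds.

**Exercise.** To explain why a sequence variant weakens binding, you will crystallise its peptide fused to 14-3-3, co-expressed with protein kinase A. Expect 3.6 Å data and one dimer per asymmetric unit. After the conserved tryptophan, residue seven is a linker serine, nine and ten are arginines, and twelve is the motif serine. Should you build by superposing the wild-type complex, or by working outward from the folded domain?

**Solution.** The modifying agent can reach two similar groups, and the measurement barely separates the possible products. Under those conditions, expectation tends to decide the identification. Read kinase for acid, linker serine for the second reactive site, and map for spectrum. Superposition could lead you to blame the variant for odd density that really belongs to the linker.

Work outward. Although the evidence is scant, the kinase can apparently phosphorylate a linker serine with downstream arginines, and 14-3-3 can bind that segment in reverse. Allow at most 3.5 Å per residue from the tryptophan: serine seven reaches about 25 Å, and serine twelve about 42 Å. Only a long distance is decisive, because a tether can loop. Check symmetry mates, count residues through the connecting density, and refine both candidates in both directions. If neither wins, report the ambiguity and rebuild the linker without serine or threonine.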